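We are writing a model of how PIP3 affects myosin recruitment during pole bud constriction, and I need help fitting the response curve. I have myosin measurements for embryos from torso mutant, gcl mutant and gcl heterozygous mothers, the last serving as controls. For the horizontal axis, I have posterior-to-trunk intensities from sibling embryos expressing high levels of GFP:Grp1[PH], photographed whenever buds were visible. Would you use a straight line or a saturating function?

Rebuild the horizontal axis before fitting, because it may put your genotypes in the wrong order. Abundant Grp1 sensor can persist and expand at poles lacking Torso, conceivably by binding other phosphoinositides. Untimed pictures also blur a deficit that can show at cycle 10 metaphase yet be undetectable two or three minutes before. Add true wild type too, as gcl heterozygotes have raised sensor ratios in their buds.

Cross in a histone marker, mount embryos on their posterior tips, and acquire 20 µm stacks (60× oil, 1 µm steps) twice a minute. Synchronize the movies to that metaphase and plot the five minutes before it.

For every bud, segmented in 3D, divide raw mean rim intensity by raw mean cytoplasm. The rim is the dilated mask minus the eroded mask, restricted to pixels exceeding 105% of perinuclear cytoplasm. Cytoplasm is the eroded mask excluding the nucleus. Average within embryos, test the torso decrease at metaphase by Mann–Whitney, and stage-match your myosin data.

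This approach has little validation, so try other cutoffs, a PIP2 sensor and weaker expression. Fit only a trend, since relative ratios cannot establish a concentration-response curve.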